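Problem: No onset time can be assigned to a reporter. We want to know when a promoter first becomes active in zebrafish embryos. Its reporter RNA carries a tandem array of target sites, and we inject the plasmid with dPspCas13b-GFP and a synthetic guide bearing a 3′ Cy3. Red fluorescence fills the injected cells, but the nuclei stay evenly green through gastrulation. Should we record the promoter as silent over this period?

Likely cause: The dye is on the end that the protein has to recognize. A PspCas13b guide finishes with its direct repeat, and Cy3 there can abolish labeling, possibly by disturbing folding or recognition. Red cells show only that the injection delivered dye, so these movies cannot establish silence.

Remedy: Reorder the guide with Cy3 on the 5′ spacer end, and write "repeat unmodified, 3′ hydroxyl" on the order. Moving the dye is better than dropping it, because 5′ Cy3 by itself gives better signal-to-noise than a plain guide. You may also add 2′-O-methyl phosphorothioate to the first three spacer nucleotides.

Check: Inject the old, redesigned, unmodified and non-targeting guides into sibling embryos. Count nuclear spots in the GFP channel, ignoring the larger nucleolar aggregates, and verify them by single-molecule FISH. Evidence for the repeat-end failure is narrow, so this comparison matters. If FISH finds RNA that the old guide misses, the blank movies were a detection failure. Assign onset times only from new movies made with a validated guide.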